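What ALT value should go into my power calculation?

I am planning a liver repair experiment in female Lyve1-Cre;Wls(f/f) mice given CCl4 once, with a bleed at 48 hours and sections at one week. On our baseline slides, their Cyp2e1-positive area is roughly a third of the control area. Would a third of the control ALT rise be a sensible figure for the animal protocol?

Top answer: No, expect that ALT may not rise at all. With endothelial Wls already deleted, one dose can cause no detectable damage despite the remaining Cyp2e1. Stained area is a poor guide, as other zonation mutants show anything from reduced to unchanged injury. The data are sparse, so pilot each genotype against identically dosed controls, measuring necrosis and ALT/AST and adding an earlier bleed.

For repair, budget for Cdh5-CreERT2;Wls(f/f) mice instead. Dose with CCl4, induce afterwards with three daily tamoxifen doses, and verify that 48-hour injury matches similarly treated Cre-only controls.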